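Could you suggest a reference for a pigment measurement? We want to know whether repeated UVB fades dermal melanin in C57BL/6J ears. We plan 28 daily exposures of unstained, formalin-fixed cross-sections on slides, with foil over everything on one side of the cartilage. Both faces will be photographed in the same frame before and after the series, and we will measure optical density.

Using the covered face would mean trusting a reference that sits right beside the treated tissue. That goes wrong when the reference changes independently of the error it should correct. In urine analysis, for instance, dividing a constant background signal by overall urine concentration creates a false rise after drinking.

Ears can mislead in this way. When one face is repeatedly irradiated in a living C57BL/6J mouse, the shaded dermis loses melanin, which exaggerates the exposed face's gain. But that response needs living tissue. Your sections are fixed, and the foil blocks direct bleaching.

Use the covered face. Divide the exposed face's final density by its starting density, divide that by the corresponding ratio under the foil, and average the sections from each mouse.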